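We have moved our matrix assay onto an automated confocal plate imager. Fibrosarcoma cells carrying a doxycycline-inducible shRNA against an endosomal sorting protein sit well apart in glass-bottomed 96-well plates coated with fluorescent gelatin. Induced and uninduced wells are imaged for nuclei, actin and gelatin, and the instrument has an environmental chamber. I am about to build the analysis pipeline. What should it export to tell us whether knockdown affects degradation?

The usual pipeline measures dark gelatin within each cell object, or divides all dark area by the nuclear count. The former discards digestion by secreted, vesicle-borne protease. The latter mixes it with local digestion, so a large change in one can look modest. Have the software keep them apart.

1. Use equal cell densities and incubation times, because more secreting cells can make more distant holes. Exclude crowded wells, and include coated wells incubated without cells.
2. Threshold actin and fill holes. Export cell-free area as field area minus this mask.
3. Tune one spot threshold and size limit against blinded hand counts, confirming that tiny holes are retained. Take the false-spot rate from the unseeded wells, since gaps between cells may contain real digestion.
4. Label every spot inside or outside. Inside spots overlapping actin puncta are likely invadopodia.
5. Export 100 × cells with underlying spots ÷ all cells, inside spots ÷ degrading cells, and outside spots ÷ cell-free area. Where holes fuse, substitute degraded area in each compartment. Compare at least three independently prepared plates.
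6. Use the chamber to track both conditions on identical gelatin, every 10 minutes for 16 hours. Speeds on other coatings may not carry over. If the condition with more outside spots is no faster, longer paths are an unlikely explanation, though more active cells could still leave more footprints.
7. Before claiming secretion, run zymograms and immunoblots of serum-free conditioned medium, loaded by cell count. Look for the candidate protease and CD63 at outside spots and in pelleted vesicles, then deplete the protease and repeat all three readouts.

Evidence for this approach comes from few lines, so check what it adds by exporting the pooled value too. If outside counts never exceed the unseeded wells, under-cell measurements are enough.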